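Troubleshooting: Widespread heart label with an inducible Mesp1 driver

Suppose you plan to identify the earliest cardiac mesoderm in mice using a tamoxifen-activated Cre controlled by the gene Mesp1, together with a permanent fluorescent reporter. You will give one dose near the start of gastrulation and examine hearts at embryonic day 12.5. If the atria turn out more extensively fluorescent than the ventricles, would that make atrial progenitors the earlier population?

Do not assign an order from that pattern. With a different driver, T-CreERT2, and the Ai14 reporter, dosing mice at day 6 plus 8 hours labels most atrial and outflow muscle but only about a third of ventricular muscle, although ventricular progenitors leave the primitive streak first. Should Mesp1 behave similarly, your reading would swap the populations.

Test the planned dose in two or three litters, alongside one given vehicle, and measure the fluorescent fraction of each region at day 12.5.

- If vehicle hearts fluoresce, resolve the drug-independent recombination first.
- If only the early-derived ventricular muscle fluoresces, retain your schedule.
- If atrial or outflow muscle also fluoresces, first try treating separate mothers at increasingly late times, and look for the region that loses fluorescence soonest. Use two-hour matings and stage parallel litters at treatment.

A user asks, "Is staggering the doses guaranteed to sort this out in my line?"

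No. It orders the cohorts with T-CreERT2, but neither the bias nor the useful dosing times are established for Mesp1. Start with the test litters, and move to staggered doses if late tissue is labelled.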